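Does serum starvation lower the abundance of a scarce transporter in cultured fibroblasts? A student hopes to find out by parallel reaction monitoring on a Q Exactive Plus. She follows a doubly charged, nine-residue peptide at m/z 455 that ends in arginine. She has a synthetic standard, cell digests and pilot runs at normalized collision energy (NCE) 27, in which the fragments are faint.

1. What should she settle before estimating a fold change?

She should settle the collision energy, because faint fragments make a decrease hard to measure. Her setting corresponds to a direct value of 27 × (455 ÷ 500) × 0.9, or about 22. Peptides like hers usually respond best at 10-12, so trimming a few units is insufficient. They probably break so readily that surplus energy destroys the ions she needs.

2. How should she find the setting, and what if the curve has no peak?

She should inject the standard at direct energy 10, the lowest available, then at 12, 14 and onward until the areas clearly shrink. A steady decline is plausible and means that 10 is the best accessible value, although the true optimum could be lower.

3. What must she confirm before comparing cultures?

She should pick a fragment free of interference in the digest and choose the energy from its curve, preserving enough qualifier signal for ion ratios. Because the expected range comes from one instrument, she should check her choice against NCE 27 in triplicate.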